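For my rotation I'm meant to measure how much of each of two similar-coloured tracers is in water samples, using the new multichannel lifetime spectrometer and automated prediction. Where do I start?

Start by measuring each tracer alone, plus a water blank, to see how their spectra and lifetimes differ. Ask the instrument's owner for training, help recording the instrument response, and what the prediction software was calibrated on.

Make five dilutions of each, with absorbance below 0.05 and pH matched to your samples. Keep settings fixed, aim for about 10,000 peak counts in the strongest standard, and keep the count rate below about 1% of the laser rate.

Next, test the prediction on known mixtures, such as 10:90, 50:50 and 90:10. Compare it with non-negative least squares using your pure references and blank, which may be all you need. If a model trained on summed references gets these fractions wrong and the lifetimes differ, try retraining with dim channels dropped and each channel's decay scaled to the same height, so small spectral mismatches count for less. Keep raw counts, since normalising discards absolute concentration.

Finally, spike a real sample. If recovery falls outside roughly 90 to 110%, use standard additions.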